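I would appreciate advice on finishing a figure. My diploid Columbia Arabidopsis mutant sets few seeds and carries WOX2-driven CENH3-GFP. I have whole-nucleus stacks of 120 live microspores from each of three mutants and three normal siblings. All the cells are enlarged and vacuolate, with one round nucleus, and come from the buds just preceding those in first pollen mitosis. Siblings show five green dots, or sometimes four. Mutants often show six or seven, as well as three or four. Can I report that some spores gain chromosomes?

Yes, you can. An extra dot would be suspect in meiocytes, tetrads or young microspores, which have a green autofluorescent body that imitates a centromere. That body is gone by the mid-uninucleate stage. Your description places the cells at the late uninucleate stage, when the reporter is visible and the nucleus is still decondensed, so there is nothing to subtract and no reason to resample.

For each plant, plot the proportion of spores at every dot count. Calculate the gain frequency as the number with more than five dots divided by 120, and show the three mutant values beside the three sibling values. As usual, leave out any cell with mitotic doublets and adjust the denominator. The estimate is somewhat conservative, because neighboring centromeres can appear as one.

That same merging explains the occasional four in the siblings. If you also want to claim losses, examine meiosis II spreads and look for micronuclei in tetrads.

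The assay's record across laboratories is mixed, so check that each sibling's distribution stops at five, and include that control in the figure.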